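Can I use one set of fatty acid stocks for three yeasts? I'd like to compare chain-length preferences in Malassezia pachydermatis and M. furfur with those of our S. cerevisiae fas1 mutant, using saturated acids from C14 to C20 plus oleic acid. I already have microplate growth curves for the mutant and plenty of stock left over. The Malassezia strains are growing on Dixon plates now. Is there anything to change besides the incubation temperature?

Check the detergent in those tubes. If it is Brij-58, make fresh stocks. Your mutant can feed from it, but starved Malassezia can score negative even on oleate and palmitate, and cutting it to 0.001% won't fix that. Older accounts of slight growth may reflect lipid transferred with the inoculum.

Dissolve each acid at 5–10 mM in warm 10% Tergitol NP-40 and filter. At the final 1%, this detergent gives good growth with those two acids and nothing on its own. Don't substitute Nonidet P-40, which is another product, or Tween, which contributes its own fatty acids.

Collect the Malassezia in water and shake them in lipid-free, detergent-free minimal medium for three days at 33°C, at around 5 million cells per ml. Skip this for fas1, as it would kill nearly all of them. Dilute cells and rewarmed stocks tenfold into 150 µl cultures and follow OD600 for 72 hours against matching blanks.

Pilot both detergents with and without palmitate. Only one strain per species backs this advice, and the Brij evidence is thinner for M. pachydermatis.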